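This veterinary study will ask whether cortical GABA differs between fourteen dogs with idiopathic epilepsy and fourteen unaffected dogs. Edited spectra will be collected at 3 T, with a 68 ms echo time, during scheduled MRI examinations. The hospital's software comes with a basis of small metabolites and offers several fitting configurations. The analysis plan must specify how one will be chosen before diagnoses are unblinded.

Selection will rest on plots of the mean fitted components. We will reject configurations whose GABA spills across 3.2 ppm or whose baseline rises under 3.0 ppm, however small their residuals. Without a macromolecule term, GABA can widen to absorb both macromolecules and unrelated neighbouring signal, masking real variation.

We will also add a 3.0 ppm Gaussian (two protons, 14 Hz at half maximum), stiffen the baseline, check both components for spreading and report their sum. Our sample is too small for a grey matter benchmark, and these human-derived criteria remain provisional in dogs.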